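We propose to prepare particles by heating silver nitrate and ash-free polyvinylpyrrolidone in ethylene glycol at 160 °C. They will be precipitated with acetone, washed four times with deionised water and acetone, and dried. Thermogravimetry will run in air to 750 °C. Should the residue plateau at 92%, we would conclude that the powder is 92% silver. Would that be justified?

Readers may fear weight gain from oxidation, but silver oxide decomposes far below your final temperature. I looked harder at equating all remaining mass with metal, because a total exaggerates its namesake whenever something else contributes. Congo red assays, for example, can overstate bacterial polysaccharide when gentamicin also removes dye from solution.

In acetone-washed silver, the known extra is sodium borate, which precipitates with the particles and outlasts heating. It requires a boron source, normally borohydride. Your reductant is the glycol, and nothing in the recipe contains boron or leaves any ash besides silver. The conclusion would be justified. Keep the method as written, and use 0.92 as the silver fraction if that is where the trace settles.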